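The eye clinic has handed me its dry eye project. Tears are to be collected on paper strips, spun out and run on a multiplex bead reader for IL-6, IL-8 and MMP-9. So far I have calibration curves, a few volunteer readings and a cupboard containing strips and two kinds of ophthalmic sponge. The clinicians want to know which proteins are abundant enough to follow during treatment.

A protein that looks scarce may simply be stuck to the paper, even if every patient gets the same strip. Losses depend on the pairing: with salmon mucus, wipes favour IgM, gauze favours C5, and cotton loses both. I can't predict the pairings for tears. I'll collect tears by capillary, make weak and strong pools, and split each among strip, sponges and no absorbent. After identical processing, I'll calculate 100 × material concentration / control concentration for every protein. Each gets a collector with reliably high recovery, even if that means several collectors.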